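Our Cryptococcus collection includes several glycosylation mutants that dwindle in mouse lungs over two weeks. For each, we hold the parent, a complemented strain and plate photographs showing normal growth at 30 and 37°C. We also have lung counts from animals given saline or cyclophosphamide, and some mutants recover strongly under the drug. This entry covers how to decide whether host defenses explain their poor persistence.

Treat the recovery as unexplained until you have checked temperature. Mice cycle from about 36.5°C by day to 37.8°C at night, and cyclophosphamide can lower this by about 1°C. A mutant that fails near 38°C could recover simply because its host is cooler.

1. Grow parent, mutant and complement at 30, 36, 37, 38 and 39°C, because our existing plates miss the nightly peak. Run both liquid curves and agar dilution spots, since severity can differ between them.

2. Put a calibrated probe in medium-filled central and outer wells, aiming for ±0.2°C. An incubator running one degree low can conceal the defect.

3. Divide mutant growth rate by parent growth rate at each temperature in three or more independent runs. This allows for the parent slowing too. Locate any fall in half-degree steps, and confirm that complementation repairs it.

4. Record core temperatures in both mouse groups during light and dark phases, before dosing and throughout. Daytime checks miss the warmest hours. Suspect confounding if the growth ratio is lower at saline-group temperatures than at drug-group temperatures.

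5. Subtract mean log10 mutant burden from mean log10 parent burden within each group. This deficit lets you size the rescue, but even a significant change cannot identify its cause.

6. Warm treated mice to control core temperatures to remove the cooling. If the deficit returns, temperature is implicated. If rescue holds, immunity or another drug effect is supported. Alternatively, deplete specific immune cells, verifying that they are lost and that temperature is unchanged, because failed rescue after partial depletion proves little.

Cooling is unlikely to matter if relative growth and viability are steady across the recorded range. The thermal explanation rests on sparse evidence without a warming control, so establish both the threshold and the cooling here before claiming it.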